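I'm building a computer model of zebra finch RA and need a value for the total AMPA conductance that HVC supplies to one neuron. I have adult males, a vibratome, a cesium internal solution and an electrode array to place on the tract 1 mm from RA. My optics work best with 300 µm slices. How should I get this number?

You are after a total, delivered through fibers that must run much farther than the preparation is thick. In that geometry, even modest misalignment carries some fibers out through a cut face, and their share vanishes from the sum. Your HVC conductance would come out low, and the model might need exaggerated excitation from elsewhere to compensate.

Parasagittal slices are tempting because HVC and RA sit similarly far from the midline, but they reportedly lose inputs that oblique slices keep, probably because the axons leave that plane. Glue each hemisphere dorsal side down on a ramp of about 26° before cutting. Support for this angle is slight, so first compare it with a flat cut, looking for larger maximal evoked currents with similar single-fiber currents. In the better plane, record maxima at −70 mV with fast inhibition blocked, divide by the driving force, and enter the result as a lower bound.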